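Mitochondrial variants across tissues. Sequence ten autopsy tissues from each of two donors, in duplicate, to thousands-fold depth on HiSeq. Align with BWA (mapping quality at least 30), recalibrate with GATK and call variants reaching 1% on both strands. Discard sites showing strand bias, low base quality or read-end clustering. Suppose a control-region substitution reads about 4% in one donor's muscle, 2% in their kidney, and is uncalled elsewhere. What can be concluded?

At a few percent, systematic sequencing or alignment error deserves consideration, because depth and duplication do not remove it. At an illustrative 5,000-fold depth, 4% and 2% represent 200 and 100 reads, against roughly five expected from a typical error rate of 0.1%. An artefact would need to be twenty to forty times that background, occur on both strands and survive the quality and read-position filters. It would also have to spare the same donor's other eight tissues, which share the sequence context and pipeline. Errors of this kind should be largely common to all tissues, making that explanation unlikely.

Mitochondrial copy number does differ between tissues, so misaligned reads from nuclear mitochondrial insertions would not cancel. Their share, however, should be greatest where mitochondrial DNA is scarce. Muscle and kidney carry roughly thousands of copies per cell, so a nuclear copy would contribute around 0.1% or less. It is both too small and expected in the wrong tissues.

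Contamination is also specific to each sample. A few percent of another person's DNA would bring their other distinguishing mitochondrial alleles at similar levels. An isolated substitution does not fit that pattern, and the existing reads allow a direct check.

Provided the duplicates agree, the reasonable conclusion is real low-level heteroplasmy that varies among this donor's tissues, at about 4% in the sampled muscle and 2% in kidney. Uncalled means below the calling threshold, so the other tissues may carry smaller amounts, and their raw counts are worth reporting. The result does not distinguish an inherited or early embryonic variant that segregated unevenly from mutations arising separately in the two tissues, and one donor's pattern does not establish selection or functional effect.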